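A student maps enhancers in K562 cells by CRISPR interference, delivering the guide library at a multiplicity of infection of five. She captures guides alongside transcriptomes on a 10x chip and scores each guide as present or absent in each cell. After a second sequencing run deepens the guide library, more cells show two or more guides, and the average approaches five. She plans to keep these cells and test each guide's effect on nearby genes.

Question 1. When would a rise in multiply labelled cells after deeper sequencing be suspicious?

It would be suspicious in sample hashing, where each cell should bear one tag. There, HTODemux and GMM-Demux can increasingly misread singlets as doublets beyond an optimal depth. One would compare the calls with the doublet rate predicted from loading and prefer demux_tags or deMULTIplex2.

Question 2. Does that concern apply to her cells?

No. At a multiplicity of five, cells are meant to carry several guides. Under a Poisson model, the share with at least two is 1 − e⁻⁵(1 + 5), or about 96%. A second guide therefore does not imply a second cell, and an average approaching five fits improved detection. Comparing this share with the chip's doublet rate would be meaningless.

Question 3. How should she proceed?

She should continue as planned, using all the reads. After ordinary transcriptome quality control and filtering of background guide counts, she keeps the cells with several guides. For each guide, she compares nearby gene expression in carriers and noncarriers, adjusts for library size and guide number, checks calibration with non-targeting controls, and corrects for multiple testing.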